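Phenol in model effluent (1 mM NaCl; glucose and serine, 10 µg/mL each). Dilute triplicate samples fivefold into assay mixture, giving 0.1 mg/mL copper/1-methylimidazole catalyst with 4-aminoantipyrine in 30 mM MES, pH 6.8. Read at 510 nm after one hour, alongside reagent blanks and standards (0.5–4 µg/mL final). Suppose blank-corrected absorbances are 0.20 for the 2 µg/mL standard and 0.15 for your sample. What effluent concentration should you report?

The sample brings salt, glucose and serine into the assay, and a reagent blank would not correct for any colour they produced. After dilution they are at 0.2 mM, roughly 11 µM and roughly 19 µM, respectively. The 510 nm dye, however, forms by oxidative coupling of 4-aminoantipyrine to a phenol or similarly activated aromatic ring, and none of the three has such a ring. Serine can bind copper, but the catalyst supplies roughly a few hundred micromolar copper, a large excess, and this little chloride should not appreciably affect its activity. The sample can therefore be read directly against the standards.

With a linear calibration through the blank, the concentration in the assay is (0.15 ÷ 0.20) × 2 µg/mL = 1.5 µg/mL, comfortably inside the standard range. The standards are given as final concentrations, so multiply by five to account for the sample dilution.

Report 7.5 µg/mL (7.5 mg/L) phenol in the effluent, with the spread of the triplicates.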